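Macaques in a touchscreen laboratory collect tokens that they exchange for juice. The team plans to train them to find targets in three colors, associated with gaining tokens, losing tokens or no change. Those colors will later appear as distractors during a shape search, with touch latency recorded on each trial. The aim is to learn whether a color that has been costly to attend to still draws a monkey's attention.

Most people would first remove one token for finding the loss target and two for missing it, to keep the animal working. But each trial ends in a hit, with expected payoff H, or a miss, with expected payoff M. Finding the target is therefore worth I = H − M. Here I = +1, so attention earns a reward.

Costly attention requires I < 0. Setting M = 0 for all errors and timeouts gives I = H. If hits add a token with probability p and otherwise remove one, I = 2p − 1. Choose p = 0.8 for gain and 0.2 for loss, giving +0.6 and −0.6, and leave neutral unpaid.

Next, hits equal presentations times accuracy, so lower loss accuracy means fewer learning opportunities. Always presenting the color with the fewest hits, with ties randomized, holds the counts within one.

Humans largely continue responding under such payoffs. Monkeys might not, so pilot while tracking omissions by color and block.

Finally, measure slowing against trained neutral, confirming gain capture first. Deliberate refusal requires recognizing the loss color and so predicts capture by it. Absent capture weakens that explanation without excluding it.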